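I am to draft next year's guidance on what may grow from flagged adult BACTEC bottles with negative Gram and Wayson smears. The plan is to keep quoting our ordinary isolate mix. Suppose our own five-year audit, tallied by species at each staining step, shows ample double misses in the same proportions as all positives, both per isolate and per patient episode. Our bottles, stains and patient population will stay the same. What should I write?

My concern would normally be that the stains miss species unequally, which in adult BACTEC cultures can leave Candida albicans leading the unseen isolates. Without local figures, I would put it ahead of staphylococci.

But an audit like ours measures exactly that, by species and by patient, under the conditions we will keep using. If our misses match our ordinary positives, I have no reason to substitute proportions from elsewhere, whatever explains the difference. I will keep quoting our usual mix, along with the standing instruction to subculture and reincubate.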